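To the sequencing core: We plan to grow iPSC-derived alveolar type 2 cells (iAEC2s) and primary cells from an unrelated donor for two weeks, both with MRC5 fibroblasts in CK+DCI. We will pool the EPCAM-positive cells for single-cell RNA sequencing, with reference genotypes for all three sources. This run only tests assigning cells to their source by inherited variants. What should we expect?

Reply: You are giving unlike cells one treatment, which can handicap whichever it suits less. Gentle read trimming does this to assembly software, suiting Trinity while costing SOAPdenovo-Trans many genes.

To mislead you, though, the handicap must reach what you measure. It would in an expression benchmark, because MRC5 cells lower SFTPC in iAEC2s within a week and turn some into KRT17-positive transitional cells. That job needs feeder-free iAEC2s, plated about 7 days before capture against 21 for primary cells.

Your iAEC2s may well drift, but they will keep their inherited variants, which can be read across thousands of transcripts. Expect well-covered single cells to separate clearly by source. Grow both as planned, and send us the pool with the genotype files.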